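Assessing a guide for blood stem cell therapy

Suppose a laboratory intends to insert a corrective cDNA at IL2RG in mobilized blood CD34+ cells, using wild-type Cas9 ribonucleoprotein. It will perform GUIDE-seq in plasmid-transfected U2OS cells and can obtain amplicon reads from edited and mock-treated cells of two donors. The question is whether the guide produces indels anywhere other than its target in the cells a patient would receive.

Off-target data arise in two stages: a discovery step nominates sites, and targeted sequencing measures indels at them. A site that is never nominated is never measured. All the GUIDE-seq sites from a cell line can remain at background in CD34+ cells while a few sites found only by prediction carry indels, at less than 1%. Following up the hits alone then makes the guide look clean when it is not. Whether cell type, delivery or assay sensitivity is responsible is unsettled, but adding predicted sites helps in each case.

The laboratory should therefore also search the genome by homology, for example with COSMID at up to three mismatches across the 19 PAM-proximal bases. It should pool both lists, retaining low-ranked sites and those unedited in U2OS, and deep-sequence them all in replicate CD34+ samples. A site is edited if it reproducibly exceeds its donor's mock.

If none qualifies, report no detectable indels at the sites sequenced, stating the nuclease and detection limit. Otherwise, change to high-fidelity Cas9, repeat the panel and confirm on-target performance.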